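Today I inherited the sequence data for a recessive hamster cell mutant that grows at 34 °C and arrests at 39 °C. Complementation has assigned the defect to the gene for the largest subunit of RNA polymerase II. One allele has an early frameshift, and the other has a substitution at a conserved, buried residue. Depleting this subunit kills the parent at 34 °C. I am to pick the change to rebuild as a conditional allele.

Could the frameshift itself confer heat sensitivity? A null can do that when its gene is needed only at high temperature, and a fitness score from 37 °C would not exclude it. Here, though, cells need the subunit at 34 °C, so complete loss cannot explain healthy growth there. The missense allele must be supplying the activity, and the ordinary heat-labile interpretation fits. I will rebuild that substitution with the other copy inactivated, recover clones at 34 °C, and check for arrest at 39 °C.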